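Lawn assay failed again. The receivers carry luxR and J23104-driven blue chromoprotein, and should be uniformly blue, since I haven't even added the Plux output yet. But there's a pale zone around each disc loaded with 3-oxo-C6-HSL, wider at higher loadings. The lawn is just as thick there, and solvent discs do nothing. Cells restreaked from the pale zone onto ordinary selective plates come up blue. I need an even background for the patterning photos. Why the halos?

My best bet is that AHL-bound LuxR is turning down J23104. Although nominally constitutive, this promoter can be partly repressed when both are present, more so at high AHL levels like those near your discs. The full lawn, inactive solvent discs and blue restreaks point to reversible regulation rather than killing or mutation.

The mechanism is unknown and the size may vary between constructs, so confirm it in yours. Alternatively, abundant active LuxR may burden the cells enough to reduce pigment without thinning the final lawn. Also check the full plasmid sequence for a leftover lux promoter transcribing against the cassette, as some luxR modules include one.

Repeat the discs on two lawns, one with the same blue cassette but no luxR, and one with luxR but an unrelated constitutive promoter, such as PlacIQ, and new flanking sequence driving the pigment. Many other Anderson promoters should also work, but avoid J23101 and J23102, which can be repressed too. If both lawns lose the halos, the original promoter region is responsible, and the swap is your fix. If only removing luxR helps, weaken its promoter or ribosome binding site, then recheck AHL sensitivity. If halos persist without luxR, try fresh AHL.

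For photos in the meantime, use the lowest useful AHL loading. If the blue is only there for contrast, you could also photograph unpigmented receivers over a colored background.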